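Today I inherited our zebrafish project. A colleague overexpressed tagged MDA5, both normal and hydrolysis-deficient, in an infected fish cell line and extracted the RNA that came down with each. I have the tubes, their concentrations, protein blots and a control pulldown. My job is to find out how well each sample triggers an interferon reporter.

Each tube holds whatever won the competition for limited protein. A sensor that cannot release host RNA may fill up with it and miss viral RNA. I should therefore prepare for near-background mutant activity, well below what dilution predicts. That is how human RIG-I behaves, though fish MDA5 needs its own test.

I will transfect equal masses, subtract the control, and read relative potency from wild-type dilutions. Then I will multiply by relative RNA yield per protein. A product far below one suggests lost ligand, which I will check by viral RT-qPCR on inputs and pulldowns.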